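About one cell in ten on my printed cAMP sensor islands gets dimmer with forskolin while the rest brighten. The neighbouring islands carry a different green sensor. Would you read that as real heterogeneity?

Probably not. My first suspicion is that those cells carry the neighbouring sensor, through stray virus or cell movement. Real heterogeneity usually changes the size of a forskolin response rather than its direction.

The quickest test is to give forskolin to each sensor in separate wells. If only the neighbouring sensor dims, mixing is very likely. Dimmers concentrated at island edges suggest migration, while a pattern following print order suggests pin carryover. Widen the spacing or wash the pins more thoroughly, as appropriate. If you rinse before seeding or wash off floaters, that may itself move virus or cells between islands. This depends on the cells and surface, so compare with an unrinsed dish from the same print run.

If the cAMP sensor alone also gives dimmers, run a vehicle addition and check for rounding, focus drift or bleaching, which can make nonresponders look negative. I'd consider biology only if the drop survives those checks and appears with a second cAMP sensor.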